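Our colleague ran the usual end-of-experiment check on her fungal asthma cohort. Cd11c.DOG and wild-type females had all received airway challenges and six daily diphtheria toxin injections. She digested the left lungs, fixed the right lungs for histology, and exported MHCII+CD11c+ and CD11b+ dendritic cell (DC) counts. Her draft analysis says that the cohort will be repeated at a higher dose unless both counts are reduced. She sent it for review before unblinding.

This rule could throw away a successful experiment. Under sustained dosing in allergic lung, conventional DCs are lost while CD64+ inflammatory DCs can become more numerous than in controls. The gain can be large enough that neither exported count decreases.

She should replace the rule with a subset analysis, provided her panel includes XCR1, Mgl2, CD26 and CD64.

1. Remove macrophages using several markers together, retaining CD64+ DCs.
2. Identify XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ cells, then gate Mgl2+ cDC2s. Draw boundaries on challenged controls, because inflammatory DCs can stain weakly for Mgl2.
3. Express each subset's depletion as 1 − (mean Cd11c.DOG count / mean wild-type count).

Clear losses of cDC1s and Mgl2+ cDC2s justify keeping the cohort. Dosing deserves investigation if cDC1s, plasmacytoid DCs and alveolar macrophages remain at control levels.

Support for this pattern is narrow, so she should confirm it by adding up her subset changes, including unclassified cells, and seeing whether inflammatory gains explain any flat total.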